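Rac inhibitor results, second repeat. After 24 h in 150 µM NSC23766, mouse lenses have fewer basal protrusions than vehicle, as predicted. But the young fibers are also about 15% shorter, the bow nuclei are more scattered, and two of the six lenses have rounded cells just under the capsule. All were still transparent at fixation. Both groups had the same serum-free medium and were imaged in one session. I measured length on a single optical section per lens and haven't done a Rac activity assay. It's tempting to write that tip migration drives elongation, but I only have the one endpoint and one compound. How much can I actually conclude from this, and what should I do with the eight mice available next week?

You can conclude that 150 µM NSC23766 reduces basal protrusions, but not that migration drives elongation. That dose can have off-target effects and is close to the roughly 200 µM that makes fibers abnormal. Rounded cells and scattered nuclei could reflect toxicity or lost adhesion, even in clear lenses. Rac could also affect protrusion and elongation independently, and an oblique section could produce the 15% difference.

I'd use the eight mice to ask whether protrusions disappear before damage starts, giving each treated lens its fellow as vehicle control.

1. Use three mice for 100 µM NSC23766 at 24 h, to see whether shortening persists without rounding. If cells still round up, try 50 µM next.
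2. Use three for 150 µM at about 4 h. Protrusion loss in otherwise healthy tissue would support a direct effect.
3. Use two for EHT 1864, a mechanistically different Rac inhibitor, starting around 10 to 25 µM for 24 h. Treat this as a pilot.

Include about 1 ng/mL FGF2 in every group. Without it, controls grow extra protrusions, so the drug may be removing a culture artifact, while 5 ng/mL or more could mask its effect. Check vehicle tips against freshly fixed lenses if you have some.

Add propidium iodide before fixation, measure length blind from z-stacks at matched positions, and count each mouse as one replicate. Remeasure your existing lenses that way first, checking whether shortening holds without the two damaged ones. A Rac activity assay can wait, since it would consume your imaging lenses.

If shortening only appears alongside damage, drop the elongation claim. If it survives, write that the results are consistent with Rac-dependent protrusion contributing to elongation.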